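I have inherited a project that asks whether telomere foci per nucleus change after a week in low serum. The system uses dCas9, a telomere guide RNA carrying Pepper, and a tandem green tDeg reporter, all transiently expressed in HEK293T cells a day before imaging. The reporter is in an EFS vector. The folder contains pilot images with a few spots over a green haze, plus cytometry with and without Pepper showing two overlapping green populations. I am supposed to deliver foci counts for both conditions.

I should move the reporter to UbC and establish a dark background before counting anything. Green cells without Pepper suggest that EFS is producing more protein than degradation can remove. That haze would hide faint telomeres, and if serum changes the haze, I could mistake altered visibility for altered foci number.

I will build a miniCMV version too, then measure both with and without comparably expressed Pepper in each serum condition. My score is mean fluorescence with Pepper over mean fluorescence without it, noting any autofluorescence subtraction. I want the highest score with a nearly dark control and enough signal to image. With circular Pepper I would expect around tenfold from UbC and twofold from EFS, but those expectations have a thin basis and my guide may behave differently.

If spots are dim, I will try a twelve-unit split-GFP design to brighten each molecule without raising expression. I will also add an N-terminal nuclear localization signal, which can reveal more foci. Then I can count both conditions with identical imaging and detection settings.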